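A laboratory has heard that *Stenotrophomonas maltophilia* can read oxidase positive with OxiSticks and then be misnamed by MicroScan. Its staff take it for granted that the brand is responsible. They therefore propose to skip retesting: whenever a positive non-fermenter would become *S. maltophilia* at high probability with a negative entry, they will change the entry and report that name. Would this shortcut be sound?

A biotype is assembled from two inputs, the well reactions and a separately entered oxidase result. Holding the wells fixed therefore gives two possible codes. Each is scored as though its entry were true, so both can score highly. Looking them up establishes whether the entry matters, but the shortcut could rename a truly positive organism.

It follows that the entry must come from a measurement. Isolates that read positive with OxiSticks and later negative with Bactident probably reflect a product difference, but lot, culture condition and technique can also change between tests. To separate a kit difference from a one-off error, use both products on one fresh culture, with controls, reading blind at their specified times.

Two negatives implicate the first test's conditions and justify the negative biotype, with 85% or more taken as high probability. Repeatable disagreement implicates product or lot, leaving that name provisional. Two positives suggest a real reaction or a culture effect common to both.

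The laboratory should drop the shortcut, record the paired readings, and confirm identity another way unless both are negative.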